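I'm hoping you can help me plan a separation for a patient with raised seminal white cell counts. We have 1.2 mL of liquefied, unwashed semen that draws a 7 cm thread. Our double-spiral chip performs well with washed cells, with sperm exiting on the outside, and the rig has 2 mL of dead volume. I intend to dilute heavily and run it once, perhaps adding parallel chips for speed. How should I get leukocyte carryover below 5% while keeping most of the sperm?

Budget for four passes. With a specimen this viscous, the first can send the large majority of leukocyte-sized particles into your product, even at heavy dilution. Sperm still focus normally, so their yield will give no warning. The likely explanation, still unconfirmed, is that gel-like material occupies the inner wall until repeated passage breaks it up or removes it.

1. Record the viscosity as high. Threads up to 2 cm are low, 2 to 4 cm are intermediate, and longer ones are high. Both upper grades can interfere.

2. Dilute 50-fold, giving 60 mL. For a rehearsal with similarly viscous semen, add fluorescent 10-µm beads to represent leukocytes and 6-µm beads to trace sperm.

3. Check your volumes. Each pass roughly halves the fluid, leaving 30, 15, 7.5, and finally just under 4 mL. That clears your dead volume. Skip the parallel chips, whose extra dead volume could cost you the last pass.

4. Use your washed-cell flow rate. After each pass, throw away the inner output and reload the outer.

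5. Keep going through poor early removal. The first one or two passes mainly condition the fluid, and the later ones do the purifying.

6. Count sperm and large beads, or leukocytes, every time. For each pass, divide the number of large particles retained by the number loaded, then multiply these fractions for cumulative carryover. Never project from the first fraction alone.

7. Image the channel to confirm that the large beads have moved back inward, and stop when carryover is below 5%. If they never move back, increase the dilution or wash first.

Expect to keep roughly four-fifths of the sperm, about ten times more concentrated than in the diluted feed. These expectations rest on one design, few donors, and surrogate beads, so check actual leukocytes on your rig. Assess motility and viability separately, because the chip selects for neither.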